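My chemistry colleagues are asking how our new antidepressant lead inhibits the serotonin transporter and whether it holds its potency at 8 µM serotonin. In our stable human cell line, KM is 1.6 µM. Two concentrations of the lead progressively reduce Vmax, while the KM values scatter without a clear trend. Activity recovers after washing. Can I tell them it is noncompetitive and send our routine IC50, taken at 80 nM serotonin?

Measure the IC50 at 8 µM before you answer, because it could be around a third of your routine value. KM is poorly determined once uptake is suppressed, and your scatter could hide a downward trend. That matters because serotonin shifts the transporter toward its inward-facing conformation, helping any inhibitor that binds better there.

Lay out three full titrations of the lead in one experiment, at 0.08, 1.6 and 8 µM serotonin. Confirm that uptake is proportional to time in each. Keep the order and timing of additions the same as in your saturation work.

The deciding number is the IC50 at 0.08 µM divided by the IC50 at 8 µM, with its confidence interval. Pure noncompetitive behavior predicts 1, competitive about 0.2, and uncompetitive about 20. A value of a few, clearly above 1, points to mixed binding with an inward preference.

Few inhibitors have been characterized this way, so yours may shift more, less or not at all. If the chemists need something today, say that the mechanism is provisional and potency may rise severalfold with serotonin.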